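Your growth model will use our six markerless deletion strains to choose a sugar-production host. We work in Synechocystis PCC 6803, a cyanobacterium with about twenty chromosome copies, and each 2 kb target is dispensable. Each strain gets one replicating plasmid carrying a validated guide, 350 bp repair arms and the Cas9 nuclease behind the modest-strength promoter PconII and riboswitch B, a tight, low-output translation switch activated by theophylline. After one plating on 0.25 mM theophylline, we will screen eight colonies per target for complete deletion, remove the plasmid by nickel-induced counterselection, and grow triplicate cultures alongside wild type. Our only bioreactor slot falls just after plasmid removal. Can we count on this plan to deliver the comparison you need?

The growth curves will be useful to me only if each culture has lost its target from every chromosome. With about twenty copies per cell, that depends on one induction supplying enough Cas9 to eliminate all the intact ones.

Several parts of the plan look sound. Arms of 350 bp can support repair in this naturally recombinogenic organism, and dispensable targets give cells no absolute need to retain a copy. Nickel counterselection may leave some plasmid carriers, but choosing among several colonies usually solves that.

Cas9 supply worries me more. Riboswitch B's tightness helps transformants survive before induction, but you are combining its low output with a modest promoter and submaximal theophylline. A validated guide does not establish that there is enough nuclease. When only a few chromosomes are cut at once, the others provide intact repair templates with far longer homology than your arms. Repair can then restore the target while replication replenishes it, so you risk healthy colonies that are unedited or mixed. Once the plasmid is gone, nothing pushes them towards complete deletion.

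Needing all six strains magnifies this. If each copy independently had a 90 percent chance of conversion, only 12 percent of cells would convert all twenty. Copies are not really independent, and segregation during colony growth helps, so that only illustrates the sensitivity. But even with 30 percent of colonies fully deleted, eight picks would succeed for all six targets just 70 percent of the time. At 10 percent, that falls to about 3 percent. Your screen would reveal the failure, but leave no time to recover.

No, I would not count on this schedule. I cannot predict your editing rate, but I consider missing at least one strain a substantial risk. You need more nuclease after induction without enough beforehand to kill your transformants. A more active riboswitch looks like the easy substitution, and I could not rule it out from your description. Experiments with these parts have found, however, that swapping switches behind PconII usually leaves editing inefficient. The dependable arrangement is strong transcription held back by a tight switch, namely Ptrc with its 5′ untranslated region and constant region, followed by riboswitch B. Copy the leader along with the promoter, because the evidence is thin on which of them matters more.

Move your guides and repair arms into that backbone now. Try one target first, looking for plenty of colonies without inducer and far fewer, including fully deleted ones, on 0.25 mM theophylline. Then remove each plasmid only once PCR detects no wild-type allele. I expect this to give you a much better chance of filling the reactor with the six strains I need, though efficiency will vary between targets.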